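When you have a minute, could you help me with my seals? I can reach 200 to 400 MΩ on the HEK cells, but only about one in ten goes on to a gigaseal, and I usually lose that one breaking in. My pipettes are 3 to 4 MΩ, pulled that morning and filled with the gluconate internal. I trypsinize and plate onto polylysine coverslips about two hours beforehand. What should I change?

I'd change the plating first, since two hours after trypsin the cells can still be fragile. Plate sparsely the day before and choose smooth, isolated cells. For same-day recording, lift them with Accutase or EDTA.

Next, filter the internal at 0.2 µm and keep it about 10 mOsm below the bath, which should contain around 2 mM calcium. Try fire-polished pipettes of 4 to 5 MΩ.

Approach with light positive pressure, release at the dimple and suck gently. At 200 MΩ, hold at −70 mV, stop sucking and wait a minute or two. Break in with brief pulses.

If overnight cells also stall, check the holder's O-ring for leaks and watch for tip drift. Then try a KCl internal, and remake the gluconate if that seals better.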